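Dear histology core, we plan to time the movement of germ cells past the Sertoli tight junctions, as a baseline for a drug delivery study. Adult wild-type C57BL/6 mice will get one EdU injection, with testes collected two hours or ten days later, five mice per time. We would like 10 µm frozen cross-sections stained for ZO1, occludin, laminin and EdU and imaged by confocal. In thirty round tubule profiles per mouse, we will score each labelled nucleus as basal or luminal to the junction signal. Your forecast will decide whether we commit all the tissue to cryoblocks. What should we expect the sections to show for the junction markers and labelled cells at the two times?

Begin with which cells take up EdU. In the adult tubule, DNA is replicated by spermatogonia and by preleptotene spermatocytes, both of which lie on the basal side of the Sertoli junctions. Adult Sertoli cells do not normally divide, and the injected label is available only briefly, so you are marking a basal cohort of germ cells.

Laminin should outline each tubule, with ZO1 and occludin largely overlapping in arcs just above the basal germ cells. That pattern should be the same at both times. It will vary with tubule stage, and junctions can lie both above and below cells in transit, but this should make only a minority of nuclei ambiguous.

Two hours allows almost no movement, so labelled nuclei should sit between laminin and the junction signal. Some profiles will have a full ring of preleptotene cells and others few labelled cells or none. Thirty profiles per mouse should sample that variation adequately.

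Ten days is a little longer than one 8.6-day epithelial cycle. Labelled preleptotene cells should cross within the first few days and reach pachytene by collection, clearly luminal to the junctions but not yet spermatids. Many descendants of labelled differentiating spermatogonia should also have crossed, with dimmer signal, while some labelled spermatogonia remain basal. Dilution will not erase the leading cohort, because it has not divided since labelling. Your two times will therefore bracket the crossing without pinpointing its day.

Frozen sections suit these antibodies and EdU detection. Their poorer morphology matters little when you score against a stained boundary, and confocal optical sections should resolve most overlap within 10 µm. Choosing round profiles further limits misleading oblique cuts, and laminin lets you exclude labelled interstitial cells.

I would commit the tissue to cryoblocks, expecting unchanged junction staining, essentially all labelled germ cells basal at two hours, and most luminal at ten days with a basal minority. Run the combined stain on a few sections first, to confirm that occludin survives your fixation and click reaction. I am confident of the shift, though less certain of the exact proportions.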